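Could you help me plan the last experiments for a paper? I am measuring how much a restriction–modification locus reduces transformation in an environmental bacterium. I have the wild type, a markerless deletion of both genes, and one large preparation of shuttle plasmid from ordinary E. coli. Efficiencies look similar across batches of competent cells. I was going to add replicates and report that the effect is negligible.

More replicates cannot settle this, because your deletion may have changed other defences. Methyltransferase loss can lift repression of a methylation-dependent nuclease, leaving transformation poor even though a strong barrier was removed. Its frequency across bacteria is unknown. Here is my plan.

1. Above all, make an endonuclease-only mutant, which retains normal methylation.
2. Purify your plasmid from E. coli, the wild type and the markerless deletion. Transform all three recipients with each.
3. For DNA with unprotected sites, report the new mutant's transformants per microgram divided by the wild type's, with intervals from logged efficiencies. "Negligible" requires a precise ratio near one.
4. Look within the markerless deletion. Much higher efficiency with its own plasmid than with wild-type plasmid suggests that the methyl mark has become a target.
5. Supply that strain with the methyltransferase while growing competent cells. Against an empty-vector control, repression should improve methylated preparations and leave its own unaffected.
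6. If both checks are positive, compare transcriptomes under those growth conditions and search the whole genome for induced nucleases. Deleting the responsible one should erase the source effect.

Should the two mutants match across sources, your original design stands.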